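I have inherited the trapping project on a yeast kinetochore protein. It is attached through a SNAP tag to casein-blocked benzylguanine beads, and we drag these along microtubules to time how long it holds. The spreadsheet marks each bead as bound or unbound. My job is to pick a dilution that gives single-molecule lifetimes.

I cannot trust "bound" alone. Some protein may merely adsorb to the casein, catch once and tear away, inflating my count and perhaps shortening lifetimes. Support for this is qualitative and comes from an actin-binding protein, so I will check using beads without benzylguanine, given the full fusion and otherwise identical treatment. Tag-only beads would miss it. After allowing ample time to rebind, I will accept activity and lifetimes only from beads with at least two loaded events, keeping the rest in the total. If ligand-free beads pass, I will wash harder or demand more events.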